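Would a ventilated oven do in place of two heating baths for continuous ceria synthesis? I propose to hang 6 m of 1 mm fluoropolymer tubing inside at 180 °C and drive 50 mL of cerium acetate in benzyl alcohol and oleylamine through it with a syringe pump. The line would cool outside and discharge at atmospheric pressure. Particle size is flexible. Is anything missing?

Most people would start with that single syringe. In a two-bath, peristaltic setup, however, this feed clogs the tubing, while adding a water stream prevents blockage even though it boils. Your oven could plug likewise, so add a water pump.

Join precursor at 2 mL/min and water at 1.5 mL/min at a T-fitting outside the oven. Work in a hood, securing the outlet in a shielded, vented receiver. Since your heating pattern could change the outcome, inspect the walls and measure yield, phase and size. If those are satisfactory, keep both feeds.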